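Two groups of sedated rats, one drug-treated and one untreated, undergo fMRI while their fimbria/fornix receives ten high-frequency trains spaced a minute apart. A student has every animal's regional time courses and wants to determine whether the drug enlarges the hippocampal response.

**What should the student inspect before calculating group means?**

She should inspect each session's first hippocampal response, blind to group and without filtering out slow changes. Expect about half to remain elevated, probably because of afterdischarges. If recovery times form two clusters, she should label sessions prolonged or brief. This marker is indirect and rests on small medetomidine datasets, so electrical recordings are a useful check.

**Why can't she simply omit the early trains?**

Prolonged sessions also have larger late hippocampal responses. If that excess is D, and the groups contain prolonged fractions p1 and p2, pooling adds (p1 − p2) × D to their difference. An inactive drug could therefore look effective.

**How should she test the drug?**

She should convert responses to percent change from the preceding 12 seconds, average trains five to ten per rat, and compare groups within a class. If both classes are large enough, she can fit amplitude ~ treatment × state. She should also give class counts and the unsplit result, because a drug that changes class membership can bias within-class tests.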